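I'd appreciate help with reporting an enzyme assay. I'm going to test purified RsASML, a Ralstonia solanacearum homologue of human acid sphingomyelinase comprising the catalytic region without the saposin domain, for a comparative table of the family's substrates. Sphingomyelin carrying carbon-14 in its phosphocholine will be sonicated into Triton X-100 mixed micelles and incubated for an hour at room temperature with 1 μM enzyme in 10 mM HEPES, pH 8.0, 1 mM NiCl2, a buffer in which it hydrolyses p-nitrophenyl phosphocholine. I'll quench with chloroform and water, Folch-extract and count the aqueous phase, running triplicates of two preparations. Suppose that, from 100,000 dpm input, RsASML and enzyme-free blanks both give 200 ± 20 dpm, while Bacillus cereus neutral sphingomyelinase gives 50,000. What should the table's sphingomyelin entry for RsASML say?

Let's follow the label. Cleavage releases phosphocholine into the aqueous phase, and the Bacillus enzyme moves half the input there, so the substrate and extraction work. RsASML adds nothing. Taking three standard deviations, about 60 dpm, as our rough detection limit, we have under 0.06% hydrolysis, some 800-fold below the control's signal.

Could the micelles hide sphingomyelin from an enzyme lacking a saposin domain? That domain helps with lipid in bilayers, but Triton mixed micelles expose the headgroup and largely bypass the need for such help. The Bacillus enzyme, also without a saposin domain, reaches it readily. It binds interfaces in its own way, so we cannot exclude some difference, but poor access would have to erase all signal from 1 μM enzyme over an hour, which is unlikely for a competent sphingomyelinase.

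Could our enzyme simply be inactive? It cleaves the soluble substrate in this buffer, Triton is mild, and two preparations agree, so we have little reason to think so.

We should enter "No detectable hydrolysis", footnoted with the approximate 0.06% limit, the positive control and the conditions: Triton X-100 micelles, 1 μM enzyme, pH 8.0, 1 mM NiCl2 and one hour at room temperature.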